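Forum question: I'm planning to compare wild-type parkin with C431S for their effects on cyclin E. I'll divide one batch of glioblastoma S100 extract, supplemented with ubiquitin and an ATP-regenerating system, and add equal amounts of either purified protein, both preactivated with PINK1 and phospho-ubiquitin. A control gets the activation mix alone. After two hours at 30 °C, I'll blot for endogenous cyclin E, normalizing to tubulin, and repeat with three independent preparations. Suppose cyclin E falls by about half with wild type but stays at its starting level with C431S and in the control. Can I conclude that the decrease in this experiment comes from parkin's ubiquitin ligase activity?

Your blot measures cyclin E remaining at its usual molecular weight. That band could weaken because the protein is degraded or because ubiquitin conjugation moves it up the gel. Either would follow from ligase activity, so the distinction doesn't threaten the conclusion you're asking about.

The extract's own ligases and proteases could also remove cyclin E, and PINK1 or phospho-ubiquitin might stimulate turnover or alter the band. But all the tubes share the same extract and activation mix, and your control stays at its starting level. Changes in transcription or cell cycle distribution, which would complicate this comparison in cells, don't operate in an S100, and translation is negligible with the ribosomes largely removed. Tubulin can itself be ubiquitinated by parkin, but losing it would raise your normalized cyclin E signal, so it wouldn't explain a fall.

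Parkin might instead act just by binding cyclin E and exposing it to another enzyme. C431S addresses that well. It changes a single atom at the catalytic cysteine, generally preserving the fold while preventing normal ubiquitin transfer. The serine can trap ubiquitin as an oxyester, but the mutant tube matches the control, and there is no background loss for it to be masking. A protease carried through purification is another possibility, though it would have to accompany wild type and spare a nearly identical protein across three independent preparations, which is unlikely.

So yes, with that result you can attribute the decrease in this extract to parkin's ubiquitin ligase activity, with little risk of being misled. That claim holds whether parkin modifies cyclin E directly or acts through another protein in the extract. Go ahead as planned.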